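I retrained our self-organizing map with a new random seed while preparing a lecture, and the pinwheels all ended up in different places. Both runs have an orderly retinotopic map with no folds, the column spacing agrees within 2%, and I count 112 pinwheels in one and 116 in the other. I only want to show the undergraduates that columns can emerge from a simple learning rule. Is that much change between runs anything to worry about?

No, that's just what a healthy self-organizing map does. The learning rule and its parameters set the character of the pattern, such as column spacing and roughly how many pinwheels form, but nothing tells a pinwheel where to sit. Small accidents in the starting weights and the order of the stimuli get amplified during learning, so each seed settles into a different, equally good layout.

The things that should repeat have repeated. Both runs have orderly retinotopy, the spacing agrees within 2%, and 112 versus 116 pinwheels is a difference of under 4%. You don't need any more runs to support the point you're making.

I'd put both maps in the lecture, side by side with the same cyclic color scale and a key of oriented bars. Together they make your case better than either alone, because students can see that the layout wasn't built in. Fingerprints are a handy comparison, since everyone's have similar ridges but the details differ even between identical twins. Real orientation maps likewise differ between animals of the same species while sharing their overall statistics.

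If you have time for one more slide, show a single run at the random start, partway through, and at the end, so they can watch the columns emerge. Save the seed and weights so you can redraw the same figures next year.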